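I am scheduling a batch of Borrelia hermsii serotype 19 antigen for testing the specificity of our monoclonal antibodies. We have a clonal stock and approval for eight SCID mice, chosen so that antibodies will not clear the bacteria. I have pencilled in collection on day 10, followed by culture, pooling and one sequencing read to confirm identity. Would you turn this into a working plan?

A culture descended from one B. hermsii clone can contain several serotypes while its sequence still matches the founder best. Gene conversion at the vmp expression locus happens without antibodies, so variants build up while the founder persists. On your schedule, expect most cultures to be detectably mixed. The main change you need is an earlier harvest.

1. Decide how much of another serotype your antibody tests can tolerate. Type the inoculum and save its DNA.
2. Type serial samples in a pilot, then collect on the earliest day that supplies enough material. Try day 3 first. Its support comes from immunocompetent mice, so it needs checking in yours. Keep the subsequent culture brief.
3. Amplify the expression locus from each culture separately. Run uncut and restriction-digested products beside those of the inoculum. Once you have excluded partial digestion, suspect a mixture if extra bands accompany the founder pattern or the fragment sizes total more than the amplicon.
4. Examine every sequencing trace for overlapping peaks. Settle doubtful cases by deep sequencing or by cloning the amplicon. With n clones, the chance of catching a variant at fraction f is 1 − (1 − f)^n, so you need about 60 for a 95 percent chance of finding a 5 percent variant.
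5. Combine only the cultures that meet your limit, and verify the protein by immunoblot. If few qualify, collect sooner, or reclone by limiting dilution and type again.

The evidence on timing is thin and may not carry over to your serotype or dose, which is another reason for the pilot. Because a stray Vmp could make a specific monoclonal look cross-reactive, consider recombinant Vmp for the decisive tests. Expanding directly in medium would spare the mice, but switching occurs there too, so you would still need to type.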